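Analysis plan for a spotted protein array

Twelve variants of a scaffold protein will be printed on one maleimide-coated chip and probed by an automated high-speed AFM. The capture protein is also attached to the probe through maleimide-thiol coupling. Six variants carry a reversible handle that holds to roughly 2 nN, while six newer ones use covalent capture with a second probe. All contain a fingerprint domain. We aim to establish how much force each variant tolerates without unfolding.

We will estimate force reach separately for each capture type, anticipating a lower ceiling for covalent capture. Identical coupling does not guarantee identical strength: anchors reloaded through reversible binding probably strengthen by force-driven ring hydrolysis, whereas covalent tethers are pulled once, with closed rings.

Using fingerprint-confirmed single tethers, we will compare median and 90th-percentile detachment forces within shared loading-rate bins. Variants that never unfold will be credited only with forces actually applied, and early detachment will not count against them. Because supporting evidence is sparse, a pre-hydrolyzed chip and probe will test the anchor explanation.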